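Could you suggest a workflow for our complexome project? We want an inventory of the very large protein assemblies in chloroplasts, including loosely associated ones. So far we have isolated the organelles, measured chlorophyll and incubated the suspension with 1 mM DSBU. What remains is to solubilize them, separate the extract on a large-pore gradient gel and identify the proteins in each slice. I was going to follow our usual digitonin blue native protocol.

Change the extraction, because cross-linked organelles yield little to digitonin. Dodecyl maltoside is a poor fallback above 2 MDa. With partners covalently joined, you can afford a harsh detergent.

1. Add an equal volume of buffered 2% SDS.
2. Leave for 20 minutes at room temperature and clear at 20,000 × g for two minutes.
3. Load 20 µg chlorophyll equivalents without Coomassie.
4. Substitute 0.1% SDS for the cathode dye.

This rests on limited Arabidopsis work, so compare detergents on your material by summed iBAQ intensity in the high-mass slices.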